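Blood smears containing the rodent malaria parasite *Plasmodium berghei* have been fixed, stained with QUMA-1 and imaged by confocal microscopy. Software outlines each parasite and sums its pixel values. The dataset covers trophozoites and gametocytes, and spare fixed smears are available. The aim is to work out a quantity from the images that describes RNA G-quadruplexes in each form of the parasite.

Begin with the origin of a pixel value. A photon carries no record of what the dye was bound to, so a parasite's brightness is roughly

total = background + RNA-bound dye + DNA-bound dye + other bound dye.

Background subtraction isolates RNA only if the last two terms are small. QUMA-1 is RNA-selective in human cells, but in fixed *P. falciparum* much of its signal appears nuclear and is removed by DNase, while only some is removed by RNase. Telomeric DNA quadruplexes may outshine the sparse ones in guanine-poor RNA. That explanation is unproven and the evidence is thin, but *P. berghei* is also small and A/T-rich, so its DNA term must be measured.

One total cannot determine several unknowns. Removing them in turn supplies the missing equations.

1. Permeabilise parallel smears. Give them buffer alone (B), DNase at about 0.12 U/µl (D), RNases A and T1 (R), or both digestions (X), for one hour at 37°C. Keep another smear unstained (U).
2. Apply 1 µM QUMA-1 and DAPI to the treated smears and image everything at identical settings. DAPI locates nuclei, and its loss confirms DNA digestion.
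3. Let each letter stand for mean parasite intensity within one stage, since DNA content changes during development. Measure nucleus and cytoplasm separately where they can be resolved.
4. All dye-dependent light is B − U, and DNase removes B − D. The DNase-sensitive fraction is therefore (B − D)/(B − U). Likewise, the RNase-sensitive fraction is (B − R)/(B − U). Both are rough checks.
5. Examine X − U. A remainder points to nonspecific binding or unfinished digestion.
6. Accept as candidate RNA quadruplexes only the signal that survives DNase and disappears with RNase.

The existing images supply only totals, so they support no conclusion about RNA quadruplex abundance. Even the controlled measurement does not establish how much RNA was folded before fixation.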